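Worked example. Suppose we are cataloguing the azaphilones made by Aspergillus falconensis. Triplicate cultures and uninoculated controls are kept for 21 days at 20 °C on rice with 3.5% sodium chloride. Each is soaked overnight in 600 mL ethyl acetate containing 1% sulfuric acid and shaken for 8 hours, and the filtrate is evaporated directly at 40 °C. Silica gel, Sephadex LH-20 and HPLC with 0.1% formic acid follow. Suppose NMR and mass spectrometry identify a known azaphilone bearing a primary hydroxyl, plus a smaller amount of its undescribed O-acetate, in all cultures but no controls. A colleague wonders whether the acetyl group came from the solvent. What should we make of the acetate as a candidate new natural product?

Neutral ethyl acetate is a poor acetylating agent, but this solvent contains sulfuric acid, which catalyses transesterification. A primary hydroxyl is a good acceptor, and here it spends about a day in an enormous excess of acetyl donor. Direct evaporation makes matters worse, because roughly 6 mL of involatile acid becomes concentrated with the metabolites at 40 °C. Some O-acetate is therefore expected whether or not the fungus makes any.

The uninoculated controls cannot exclude this, since they contain no parent alcohol to acetylate. Agreement among triplicates is also expected from a shared workup.

To settle the origin, extract fresh culture with acid-free acetonitrile and examine it promptly by LC-MS, using the isolated acetate as a standard. Also put the purified alcohol through the original procedure to see how much converts.

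The acetate should be treated as a probable extraction artefact, and claimed as a natural product only if it appears in extracts that have met neither acid nor ethyl acetate.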